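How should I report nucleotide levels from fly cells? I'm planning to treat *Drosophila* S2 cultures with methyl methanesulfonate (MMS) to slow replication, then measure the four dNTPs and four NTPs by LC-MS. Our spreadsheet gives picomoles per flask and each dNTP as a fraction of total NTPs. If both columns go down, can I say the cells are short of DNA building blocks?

**Best answer:** You need an intact cell count first. In human cancer lines, MMS can double or triple the major NTPs per cell. If fly cells do likewise, your fraction could halve with no dNTP loss. Flask totals are tricky too: hydroxyurea pushes raw nucleotides and viability down in *Sulfolobus solfataricus*, although dATP, dGTP and dTTP climb relative to NTPs.

At harvest, count cells that exclude trypan blue. Divide summed NTPs by that count. Keep your fraction if this value matches the control, and otherwise switch to picomoles per intact cell. Inspect every dNTP yourself, because different labs get different results and the same ones don't always rise.

**Reply:** Does anybody know why the archaeon behaves like that?

**Answer:** It isn't settled. Probably its ribonucleotide reductase, the enzyme supplying dNTPs, keeps running while replication uses less, and dead cells leak but still get counted. NTPs might instead be falling inside intact cells. You can proceed without resolving that. Test the reductase if any dNTP drops sharply per intact cell, and otherwise look beyond general starvation.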